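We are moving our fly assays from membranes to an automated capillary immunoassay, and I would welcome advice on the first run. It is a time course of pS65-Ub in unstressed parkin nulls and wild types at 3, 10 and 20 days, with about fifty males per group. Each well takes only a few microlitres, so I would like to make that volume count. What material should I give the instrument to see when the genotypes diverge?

Most people would concentrate the target by pelleting mitochondria, and that would flatten your mutant curve. Without parkin, the mark builds up on distended, broken organelles that crude isolation appears to recover poorly, even when ATP5A recovery looks good. The mechanism is uncertain, but changing the detector cannot restore discarded material.

Give the instrument whole-fly detergent extract. Drop 15 flies into 180 µL of cold RIPA with protease and phosphatase inhibitors, and disrupt with ceramic beads in three cooled 10-second pulses. Let the membranes dissolve on ice for 10 minutes. Spin for 5 minutes at 21,000 × g, move 90 µL to a fresh tube, spin for 10 more, and retain 50 µL.

Dilute to the instrument's detergent limits, find the linear range using mutant extract, and normalise with its total-protein assay. Verify that your peaks disappear in Pink1 nulls, and cross-check one age on a conventional blot at 30 µg per lane. Compare genotypes within each age, because the signal rises as flies get older. A flat trace from young wild types only means that their level is too low to detect.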